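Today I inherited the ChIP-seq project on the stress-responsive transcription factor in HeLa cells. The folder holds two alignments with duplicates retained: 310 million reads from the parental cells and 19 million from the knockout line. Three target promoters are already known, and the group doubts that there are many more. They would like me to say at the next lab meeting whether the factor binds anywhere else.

Above all, I need to cut the ChIP down to several random subsets near the knockout's depth. Five at about 25 million reads will do, using `samtools view -b -s 21.08` and seeds 21 to 25. If I relied on MACS2's scaling instead, I could miss something like half the sites and wrongly announce that there are no new ones.

I'll call each against the knockout at q = 0.05, then try all 310 million reads for comparison. I can't assume the loss, since the evidence is one factor on early software. If the big run finds less, it stays out of my confident set.

Answering "anywhere else" also takes a looser search. I'll get fragment length L by cross-correlation, rerun the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, and keep whatever consistently clears an irreproducible discovery rate of 0.01 across the pairs. If that disagrees with the strict subset calls, I'll vary the depth.

Then I'll scan both tracks at known targets and their relatives, logging additions separately. My subsets share artifacts, so I'll request ChIP-qPCR against the knockout.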